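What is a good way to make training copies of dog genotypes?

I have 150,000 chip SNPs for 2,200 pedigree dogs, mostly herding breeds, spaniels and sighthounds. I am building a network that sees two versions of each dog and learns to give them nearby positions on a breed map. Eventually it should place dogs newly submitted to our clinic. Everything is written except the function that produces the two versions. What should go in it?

Related dogs differ by single alleles at many markers, and nothing labels those differences. Give your copies similarly unlabeled changes. Per copy, pick a probability uniformly between 0 and 0.99, unrealistic as that sounds, and flip markers at that rate: 0 and 2 go to 1, while 1 goes to 0 or 2 by coin toss. Add masking afterward only as an extra. On its own, light or heavy, expect around fourfold more misplaced newcomers. That figure has limited support, so try both and score dogs excluded from training.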